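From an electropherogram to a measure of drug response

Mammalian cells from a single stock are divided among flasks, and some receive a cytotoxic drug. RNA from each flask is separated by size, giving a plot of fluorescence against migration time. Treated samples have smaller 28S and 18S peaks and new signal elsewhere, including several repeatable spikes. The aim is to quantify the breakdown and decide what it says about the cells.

Most analysts would first measure the spikes, subtract the smear as background, and infer preferred cutting sites. Following the signal to its source shows why this fails.

Fluorescence area roughly tracks RNA mass. Breakdown moves material from the intact area, I = 28S + 18S, into abnormal area, F. The disruption index F/I therefore rises with fragmentation. Clean drug-treated cells typically make fragments of many lengths, so F must include the smear. Use constant boundaries and normalize to matched controls.

However, the trace depends on both treatment and infection status. Mycoplasma can shift the treated pattern from smear to spikes. Replication reduces random error but preserves anything inherited from the stock. Normalization cannot remove the effect either, since infected controls may remain intact. Its size, mechanism and generality are uncertain, so no correction factor exists.

It follows that infection status must be measured separately, and first. Perform Mycoplasma PCR on the cultures used. If positive, repeat with clean or cured and retested cells. Spikes that become diffuse implicate infection, while persistent spikes warrant cleavage studies, including apoptotic or antiviral explanations.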